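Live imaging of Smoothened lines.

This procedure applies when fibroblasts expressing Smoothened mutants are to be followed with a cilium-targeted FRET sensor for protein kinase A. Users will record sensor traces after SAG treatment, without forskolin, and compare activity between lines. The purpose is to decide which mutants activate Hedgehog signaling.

1. Pair the traces with Gli1 mRNA measurements. In fibroblasts, W622A/R632A/R633A suppresses a forskolin-stimulated, stained ciliary reporter without inducing Gli1, so low kinase readings cannot prove activation.
2. Check both readouts in your own lines, with and without SAG. Labs' results differ, and this split isn't established for live sensors or without forskolin.
3. Include null and wild-type cells. If they don't separate after SAG, fix the assay, because mutant values will be uninterpretable.
4. Record both results for each mutant, and call it transcriptionally active only when Gli1 is induced.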